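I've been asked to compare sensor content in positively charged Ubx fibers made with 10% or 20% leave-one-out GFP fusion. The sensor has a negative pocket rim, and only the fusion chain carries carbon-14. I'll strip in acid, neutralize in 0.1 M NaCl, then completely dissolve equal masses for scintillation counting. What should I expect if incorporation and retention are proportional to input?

An exposed charged site will sit next to an oppositely charged solid, and surfaces can bind strongly through accumulated weak contacts. That is why DNA-coated beads intended for lead pick up other metals in dilute buffer.

My sensors may well stick too. In low salt the vacant pocket appears to attach to Ubx, and a peptide-sensing experiment would need 1.0–1.25 M NaCl during stripping and refolding.

But blocking misleads only if the measurement requires an accessible pocket. Mine counts radioactive decays after the fiber is gone, and a blocked sensor contains just as much carbon-14 as an open one. I expect about twice the counts from the 20% fibers. I'll keep the 0.1 M wash, subtract the usual blank and compare counts per unit mass.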